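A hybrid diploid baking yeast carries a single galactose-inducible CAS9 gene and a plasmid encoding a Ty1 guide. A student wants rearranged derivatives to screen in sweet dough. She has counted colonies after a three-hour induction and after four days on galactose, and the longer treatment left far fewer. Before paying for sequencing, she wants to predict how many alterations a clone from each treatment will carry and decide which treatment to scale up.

Only survivors get sequenced, so the prediction must follow from how a cell survives. A simplified model that ignores growth shows the logic.

1. Suppose a cell with active Cas9 gains alterations at rate a. The obvious prediction after time T is aT, which assumes that the cell stays alive and keeps cutting.
2. Let sustained cutting kill cells at rate d.
3. Let cells lose CAS9 at rate e. Cutting raises loss of heterozygosity and aneuploidy by orders of magnitude, and either can remove a single copy. Thus e probably far exceeds the spontaneous rate, and cells that escape have usually been cut already.
4. The fraction still alive and cutting at time t is exp[−(d + e)t]. After a long induction, this approaches zero, leaving mostly cells without CAS9.
5. Those cells experienced cutting for an average time of 1/(d + e). They carry about a/(d + e) alterations besides the event that freed them. This quantity is greater than zero and does not depend on T.

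The model explains a plateau but does not set its height. For planning, expect about three alterations per clone, excluding aneuploidy, from either treatment. Most cells survive a pulse, whereas roughly one in a thousand survives days of induction.

The student should therefore scale up the three-hour pulse and end it with glucose. Continuous induction would require plating about a thousand times more cells. She should keep her existing survivors, remove the guide plasmid and genotype CAS9 without discarding negatives. When scoring, she should count paired terminal deletions and duplications once and list the selected CAS9 loss separately. Only pulsed clones give an approximate rate, calculated as events divided by clones, assuming one division.

The order of events is inferred, and the numbers have narrow support. Sequencing a few clones from each treatment will check the yield in her strain. Extra CAS9 copies could change it, and the figures do not apply to haploids.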